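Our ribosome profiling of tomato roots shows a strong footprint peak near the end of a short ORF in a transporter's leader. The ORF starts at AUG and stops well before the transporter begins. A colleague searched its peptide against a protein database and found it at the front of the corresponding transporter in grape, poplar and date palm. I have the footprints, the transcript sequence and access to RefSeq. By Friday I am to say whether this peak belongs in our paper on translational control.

A quick verdict would call this a misplaced piece of the transporter, and those three hits cannot support that. Genes with real regulatory upstream ORFs (uORFs) can also make fused splice variants, amounting to roughly a quarter of homologous transcripts across distant lineages. A protein search also misses most separate uORFs, because they are seldom annotated as proteins. I need the denominator.

I will search RefSeq transcripts with the uORF using tBLASTx, allowing E-values up to 2000 because the query is short. I will keep transcripts that also match the transporter at an E-value below 0.1, in frame within their largest ORF. A uORF match inside that largest ORF, in any frame, counts as fused. The rest count as separate. Given at least ten transcripts, I can calculate fused / (fused + separate).

At 0.3 or above, I will set the candidate aside. That cutoff keeps the known peptide-dependent plant regulators, though I should score them on our release to confirm it. A value just below leaves the question open and deserves an experiment. The evidence for real regulators that close to the line comes from only one family.

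If it passes, I will require the same peptide region in at least three orders and look for a median pairwise Ka/Ks below 0.5, using one sequence per order. That shows constraint, which a transporter segment could also have. Then I will review protein records and splice variants, marking widespread fusions as ambiguous.

For the experiment, I will compare reporters carrying the native leader and a version frameshifted through the conserved region, with the frame restored before the stop. I will normalize activity to a co-transfected control and divide by normalized reporter mRNA. Higher translation in the mutant would support sequence-dependent repression. No difference would be inconclusive, since a required metabolite might be missing.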